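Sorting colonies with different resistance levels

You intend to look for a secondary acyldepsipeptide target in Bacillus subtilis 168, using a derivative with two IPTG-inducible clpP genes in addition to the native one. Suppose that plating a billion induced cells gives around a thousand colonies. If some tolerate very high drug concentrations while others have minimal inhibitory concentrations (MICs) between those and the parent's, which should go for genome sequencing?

**Diagnosis.** Both groups fit mutations in clpP. With two extra copies expressed, engineered B. subtilis still yields about one resistant colony per million cells, each mutated in a single copy. Exposure induces the native gene until it far outproduces the other two. Mutations there give high resistance, while mutations in an added copy give intermediate resistance. Choosing the intermediate group as secondary-target candidates would therefore lead you back to ClpP.

**Action.**

1. Amplify each copy separately, including its promoter, and sequence all three in isolates from both groups.
2. Before plating more, compare independent cultures of 168 and the induced derivative at the same multiple of their respective MICs. Similar resistant counts per viable cell mean masking has failed.
3. Measure ClpP with and without IPTG and drug, and judge dosage from the exposed samples.

Whether a minority of mutant subunits is enough for resistance is unsettled, so other changes could contribute in added-copy mutants. Give priority for genome sequencing to isolates whose three copies and promoters are all intact.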